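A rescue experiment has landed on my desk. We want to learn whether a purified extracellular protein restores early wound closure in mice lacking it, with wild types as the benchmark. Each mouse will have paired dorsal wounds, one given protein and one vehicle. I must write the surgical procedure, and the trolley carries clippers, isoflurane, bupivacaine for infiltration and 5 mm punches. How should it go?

My benchmark will receive everything that I put in the procedure. If some routine step imitates the defect, the distance between healthy and defective collapses. I remember that control salts, at high doses, protect cells against amoebae so well that the particular benefit of potassium gets lost.

Here the routine step would be infiltration. With wild types slowed, I'd have no visible deficit to rescue, and might reject a working protein.

Bupivacaine under a wound can delay early closure for days and cancel the wild type's advantage, even though closure finishes on time. The literature is divided, and whether it also hides rescue is just my suspicion, so I'll check first.

I'll randomise both genotypes to bupivacaine or saline, with the same vet-agreed alternative pain relief throughout, and compare fractional wound areas over days 0–5. If the deficit narrows under bupivacaine, I'll run the paired protein and vehicle wounds without it.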